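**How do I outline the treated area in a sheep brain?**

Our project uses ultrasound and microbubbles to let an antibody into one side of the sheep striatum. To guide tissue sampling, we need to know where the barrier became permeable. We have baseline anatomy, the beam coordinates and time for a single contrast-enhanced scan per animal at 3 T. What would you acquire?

**Best answer**

These images arise because gadolinium seeps through the opened barrier and shortens the tissue's T1. Plenty remains in the blood, however, so brightness can mean either a leak or a vessel. MPRAGE can bury patchy leakage in its strong anatomical contrast. FLASH evens out the background, but its bright vessels could send you to sample the wrong place.

The choice that matters most is therefore T1-SPACE, or T1-weighted 3D variable-flip-angle turbo spin echo, which also suppresses flowing blood.

Begin with the vendor's T1 preset, a TR of 700 ms, a TE near 6.4 ms and 0.5 mm isotropic voxels, sizing the field of view for sheep. Choose the post-injection delay from repeated pilot scans, then hold both it and the sonication-to-injection interval constant. Register to baseline and outline enhancement along the entire beam path. Use three planes to exclude sluggish veins and choroid plexus.

Support is mainly visual and comes from macaques, the preference over FLASH is reasoned from blood suppression, and findings elsewhere are mixed. Add gradient echo to your pilots, swapping which runs first, and see which better separates treated from untreated striatum.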